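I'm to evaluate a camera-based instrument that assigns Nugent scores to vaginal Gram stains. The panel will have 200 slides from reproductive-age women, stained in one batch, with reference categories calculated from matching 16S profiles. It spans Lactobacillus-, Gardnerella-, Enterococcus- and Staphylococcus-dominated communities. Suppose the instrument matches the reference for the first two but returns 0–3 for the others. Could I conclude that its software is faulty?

My reference is itself a prediction. When an answer key extends scoring rules to specimens they weren't written for, a mismatch may be the key's fault.

Here the calculation puts the Enterococcus and Staphylococcus groups at 4–6, whereas human readers most often give them 0–3, and no one has shown why. I can't assume a camera behaves likewise, but I could end up rejecting an instrument for reproducing ordinary microscopy.

So that result wouldn't establish a fault. Few Lactobacillus reads need not mean an elevated score, and expectations for each subtype have to come from paired smears. I'll have experienced readers score these slides blind to both sequences and software, then compare subtype by subtype. On disputed slides, we'll record rods and cocci separately before assigning blame.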